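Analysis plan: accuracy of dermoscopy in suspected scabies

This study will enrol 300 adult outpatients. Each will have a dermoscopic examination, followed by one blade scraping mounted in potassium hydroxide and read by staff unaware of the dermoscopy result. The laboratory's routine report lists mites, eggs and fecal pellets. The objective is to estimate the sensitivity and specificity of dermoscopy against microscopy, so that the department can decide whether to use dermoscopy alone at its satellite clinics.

An analysis built on the routine report could charge dermoscopy with false positives that are really correct diagnoses. Scrapings often contain only severed mite parts or hatched shells, and omitting these could move up to about a third of microscopy-positive patients into the negative group. Wherever dermoscopy detects those patients, its apparent specificity will suffer. Sensitivity could shift in either direction.

The reference result will therefore draw on five separately recorded findings:

1. Mites must have mouthparts and most of the body visible within one field.
2. Eggs must have unbroken shells.
3. Mite fragments comprise isolated legs, portions carrying mouthparts, and body portions lacking them, sometimes recognisable only by a long bristle or a few spines.
4. Eggshell fragments comprise opened shells still joined, single boat-shaped halves, thin slivers and irregular scraps.
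5. Fecal pellets must lie in piles and, as sole evidence, require agreement between two experienced readers.

Staff will be trained on reference images and will cover each mount at 100×. Slivers and scraps, which can be confused with artefacts, will be photographed and reviewed by another reader before disposal.

Any accepted finding will make a patient reference-positive, and positivity will be positive slides divided by slides examined. Sensitivity will be the fraction of reference-positive patients with positive dermoscopy. Specificity will be the fraction of reference-negative patients with negative dermoscopy.

All three quantities will be recalculated twice, first using only mites, eggs and pellets, and then treating slides supported solely by slivers or scraps as negative. We will state whether either change would alter the department's decision. These comparisons will measure the local contribution of fragments, whose expected size is too weakly supported to justify a correction factor.

Because scraping can miss an infestation, some remaining apparent false positives may still have scabies.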